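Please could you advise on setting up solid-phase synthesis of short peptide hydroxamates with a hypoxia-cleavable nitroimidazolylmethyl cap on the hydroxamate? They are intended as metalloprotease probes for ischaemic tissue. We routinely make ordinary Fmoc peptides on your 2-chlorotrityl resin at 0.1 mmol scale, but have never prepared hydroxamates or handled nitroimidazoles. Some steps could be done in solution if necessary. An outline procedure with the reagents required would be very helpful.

We suggest building the peptide on 2-chlorotrityl resin as usual, then forming the hydroxamic acid and O-alkylating it in solution. This spares the cap repeated piperidine treatment and avoids the capped hydroxylamine, which is too unstable for dependable coupling.

To prepare the chloride, a potent alkylator, treat (1-methyl-2-nitroimidazol-5-yl)methanol with methanesulfonyl chloride (1.5 equivalents) in pyridine for three hours. Concentrate and filter through silica.

Assemble the peptide with an acetylated or Boc-protected N-terminus. Cleave with 20% HFIP in dichloromethane (twice, 30 minutes each) and evaporate thoroughly. Couple the protected acid (0.1 mmol) with hydroxylamine hydrochloride and N-methylmorpholine (2 equivalents each), using EDC hydrochloride and Oxyma (1.2 each) in DMF overnight, starting at 0 °C to limit epimerisation.

Treat the isolated, dried hydroxamic acid with sodium hydride (1.0 equivalent) in dry DMF at −5 °C for 20 minutes. Add the chloride (1.1) and stir for 18 hours at room temperature. This mixture can undergo thermal runaway, so keep it small and never heat it. Pilot first, since peptides may epimerise or overalkylate and need a milder base, and confirm O-alkylation by carbon NMR.

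After aqueous workup, deprotect with TFA/water/TIS (95:2.5:2.5) for one to two hours, testing cap survival on a small portion first. Avoid thiol scavengers, which can attack the cap. Precipitate with cold ether and purify by reverse-phase HPLC.

If epimerisation is troublesome, cap the C-terminal Boc-amino hydroxamic acid first and extend in solution, which suits very short peptides. Hydroxylamine-loaded resin conveniently provides the uncapped controls.

Protect nitroimidazoles from light and heat, and handle them and hydroxylamine as potential mutagens. Before making a series, confirm that one probe releases its hydroxamate with P450 reductase and NADPH under low oxygen, but stays intact in air.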